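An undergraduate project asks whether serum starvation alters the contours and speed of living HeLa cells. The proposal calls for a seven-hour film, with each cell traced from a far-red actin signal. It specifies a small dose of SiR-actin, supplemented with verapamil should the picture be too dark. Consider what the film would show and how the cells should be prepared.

**1. Would the film show starvation's effects alone?**

No. Even 100 nM SiR-actin gives HeLa cells blebs and actin aggregates within six hours, and 500 nM slows their migration.

**2. Would verapamil help?**

It makes the distortion worse, bringing aggregates and extensive blebbing as early as one hour.

**3. What should the proposal specify?**

It should specify SiR-XActin, which largely avoids these artefacts. Give fed and starved cells 1 µM about two hours before this long film, omit verapamil, and excite near 652 nm without washing the probe away.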